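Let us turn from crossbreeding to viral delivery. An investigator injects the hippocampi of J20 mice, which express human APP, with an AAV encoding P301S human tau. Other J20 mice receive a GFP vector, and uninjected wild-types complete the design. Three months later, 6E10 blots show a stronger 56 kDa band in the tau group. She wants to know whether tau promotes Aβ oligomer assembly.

Notice that every mouse given human tau also has human APP. Mutant tau mice without human APP can yield a 6E10 band around 55 kDa, so her extra signal might be tau itself. She needs wild-type littermates injected with the tau vector, harvested and extracted identically, with a tau blot confirming at least equal expression. If they show the band, she must exclude it from Aβ measurements until identified, rather than subtract it. The evidence comes from a single transgenic line, so she should check with tau and mock immunodepletions.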